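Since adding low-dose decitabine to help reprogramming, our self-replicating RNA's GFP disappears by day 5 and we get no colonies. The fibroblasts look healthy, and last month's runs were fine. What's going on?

My best bet is that decitabine is triggering an interferon response that clears the replicon. Demethylation can switch on endogenous retroviral double-stranded RNA, even in cells that look healthy.

1. Run wells with and without decitabine, using the same RNA, and cross these with current and fresh B18R at 200 ng/mL, replaced daily.
2. If only decitabine wells lose GFP, drop the drug. Raised IFIT1 or ISG15 by qPCR would support interferon as the cause.
3. If fresh B18R rescues the drug-free wells, your old stock has failed.
4. If GFP is weak everywhere on day 1, check RNA integrity and transfection.

For colonies now, return to last month's protocol. If you need an enhancer, try 0.25 mM sodium butyrate. To keep decitabine, test 1 µM ruxolitinib alongside it, with a ruxolitinib-only control.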